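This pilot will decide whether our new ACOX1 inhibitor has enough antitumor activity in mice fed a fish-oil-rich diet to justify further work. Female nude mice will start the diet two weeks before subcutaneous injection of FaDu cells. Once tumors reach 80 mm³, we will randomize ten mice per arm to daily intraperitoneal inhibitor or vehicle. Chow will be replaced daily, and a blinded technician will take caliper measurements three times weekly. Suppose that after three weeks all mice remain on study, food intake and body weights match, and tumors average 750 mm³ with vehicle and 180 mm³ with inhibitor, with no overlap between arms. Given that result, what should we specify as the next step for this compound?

From a starting volume of 80 mm³, vehicle tumors gained 670 mm³ and treated tumors gained 100 mm³. That is about 85 percent less growth, although it is not regression. With ten randomized mice per arm, blinded measurements and no overlap, neither chance nor caliper error is a credible explanation.

Fish oil oxidizes readily, and rancid chow can reduce feeding or deliver toxic peroxides. Daily replacement limits that, and both arms eat the same food in the same amounts. The oil also alters inflammation and could affect engraftment, but randomization comes after tumors establish. Daily injections bring stress, solvent exposure and peritoneal irritation, all of which the vehicle arm shares. The tumors are subcutaneous, so the injected compound does not simply bathe them.

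The inhibitor will also reach the liver, where blocking ACOX1 could change circulating lipids and cause fat accumulation or enlargement. A heavier liver might conceal slight wasting, but with matched intake and every mouse still on study, general sickness is unlikely to explain a fourfold size difference. Action through host metabolism or another target remains possible. Either would alter the explanation while leaving the antitumor activity intact.

The pilot cannot show that fish oil is necessary, since every mouse receives it. However, it was meant to establish activity on that diet, and this result would do so. Dependence on the diet becomes the next useful question because it determines how the compound would be used.

I would specify advancing the compound to a confirmatory efficacy study of inhibitor versus vehicle on both the fish-oil diet and a calorie-matched control-fat diet. At necropsy, I would measure very-long-chain fatty acids in the tumors for target engagement and examine liver histology for injury. I am confident that the stated result justifies going forward, while the mechanism and any benefit from the diet remain expectations to be tested.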